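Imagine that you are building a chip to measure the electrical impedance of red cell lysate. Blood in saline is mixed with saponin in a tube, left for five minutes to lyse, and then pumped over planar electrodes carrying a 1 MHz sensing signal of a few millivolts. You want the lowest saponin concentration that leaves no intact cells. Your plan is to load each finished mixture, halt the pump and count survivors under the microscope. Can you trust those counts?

You can, and it is worth seeing why. Planar electrodes, saline and a megahertz signal should remind you of a difficulty with electrical lysis. When the field is what breaks the cells, stationary red cells can settle on the electrode centres and survive in a chip that lyses them under flow. The evidence is thin, but it is reason to calibrate such a chip with the sample moving.

Now ask what breaks the cells here. The saponin does, in a tube, before they meet an electrode. A few millivolts will not lyse them whether they move or rest, so halting the pump removes no lysing action. It simply makes them easier to count.

Prepare your concentration series with a saponin-free control, and keep the blood dilution and incubation time the same throughout. Mix each tube, load it and count promptly, because the saponin keeps working. Examine equal volumes, and divide each count by the control count to get the surviving fraction. Then take the lowest concentration that repeatedly leaves no intact cells.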